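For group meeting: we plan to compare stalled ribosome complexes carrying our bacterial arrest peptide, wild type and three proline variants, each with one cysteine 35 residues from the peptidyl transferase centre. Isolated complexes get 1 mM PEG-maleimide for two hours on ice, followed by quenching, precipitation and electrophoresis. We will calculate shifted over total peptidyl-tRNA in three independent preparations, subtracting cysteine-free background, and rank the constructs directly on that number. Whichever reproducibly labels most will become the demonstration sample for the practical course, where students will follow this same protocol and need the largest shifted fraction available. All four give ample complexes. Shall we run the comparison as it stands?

What does the final number actually count? It counts peptidyl-tRNA that survives two hours on ice, precipitates, redissolves and enters the gel. So I need to ask whether losses along the way could pick the wrong winner.

I start with labelling. A cysteine 35 residues from the transferase centre should sit near the tunnel exit. Prolines could change its position, the compaction of the chain or the stability of the arrest. Could I tell these apart from the shift? No, but choosing a demonstration sample doesn't require that.

What if one variant releases its peptide during the incubation? That material leaves both peptidyl-tRNA bands, so the ratio describes only the survivors. This would matter if too little remained to see. All four constructs give ample complexes, and the cold should slow hydrolysis, so I think that risk is small.

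Could precipitation skew the ratio? Yes, PEG might change how well a chain pellets or redissolves, perhaps unequally among variants. That would worry me if the number were meant to measure true accessibility. But the students will use the same precipitation and the same gel. Any reproducible bias will be part of their result too, so it belongs in the ranking.

Could the shift come from something else? Ribosomal proteins also take up maleimide, but 1 mM should be a large excess over isolated complexes. The cysteine-free control accounts for signal unrelated to the engineered site. Quenching before precipitation limits labelling after the complexes unfold. Three independent preparations should show whether a lead is consistent, and if two constructs tie, either will serve.

I am confident that this comparison measures the very quantity the course needs. Run it as it stands and use the construct with the largest reproducible shifted fraction.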